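Anyone holding a nearly full-length bacterial draft genome would assume that its genes were nearly all there. But transfer RNA genes cluster in repeats that short, unpaired reads cannot span, and about half can vanish however deeply one sequences.

A balanced pool of synthetic DNA can also emerge from cloning with many designs scarce or missing. Nobody knows why, and picking extra colonies helps little. In both cases, a respectable total hides very unequal recovery of its parts.

**Exercise**

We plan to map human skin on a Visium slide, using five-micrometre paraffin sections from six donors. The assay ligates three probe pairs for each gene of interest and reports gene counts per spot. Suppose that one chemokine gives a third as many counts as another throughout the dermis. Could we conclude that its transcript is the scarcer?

**Solution**

The comparison adds up several sequence-specific measurements, and such sums fall short wherever a component is poorly recovered. Here the probes correspond to the genome segments or DNA designs, although the mechanisms need not match. One effective probe against three could produce the entire difference between equally abundant transcripts. More reads would only make that ratio more precise.

The conclusion is therefore premature. In the related single-cell assay, Flex, a gene's probes can differ over a hundredfold, with one supplying almost everything. Limited evidence puts roughly three in ten below a fifth of their gene's strongest. For Visium, this is a suspicion to test.

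Obtain probe-level counts and take each probe's mean over all tissue-covered spots, zeros included. Divide by the highest mean for that gene. Consider removing probes below 0.2, averaging the remainder per spot, and normalising. Try 0.1 and 0.3 as well, since the adjustment is unvalidated. If the gap closes, report that the ranking depends on how probes are combined.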